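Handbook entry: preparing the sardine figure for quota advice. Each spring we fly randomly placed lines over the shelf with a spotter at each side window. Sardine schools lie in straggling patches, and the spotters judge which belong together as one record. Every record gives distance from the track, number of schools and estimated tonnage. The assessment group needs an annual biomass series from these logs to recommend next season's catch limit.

1. Plot sightings, schools per sighting, **total schools and total tonnage** in equal-width distance bands, pooled and by year, before fitting anything. Spotters may split nearby patches and lump distant ones. This mimics missing small, distant patches but preserves the totals.

2. Bootstrap transects, because noise or a few huge patches can hide a decline.

3. Where totals stay flat, use a strip: D = ΣB/(2wL), with ΣB the tonnage within half-width w and L the distance searched. A detection function would compensate for fish already counted, even with a size covariate. A spurious detection probability of 0.8 adds 25% to the biomass behind the quota advice.

4. Where totals fall, narrow the strip or fit a detection function, preferably to individual schools, because those losses are real.

5. Bootstrap transects for intervals, and confirm that narrower strips agree, as they should under uniform detection.

6. Standardize for spotters and weather, so that neither passes for a stock trend.

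7. Deliver the series as a relative index, because flat totals cannot reveal fish missed at every distance.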